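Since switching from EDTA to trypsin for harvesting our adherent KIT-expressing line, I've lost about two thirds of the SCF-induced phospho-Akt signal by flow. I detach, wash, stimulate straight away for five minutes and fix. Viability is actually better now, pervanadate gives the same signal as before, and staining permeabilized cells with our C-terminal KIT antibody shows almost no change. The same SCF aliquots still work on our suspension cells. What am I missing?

Trypsin is most likely cleaving KIT's extracellular domain, leaving less receptor able to bind SCF. Your C-terminal antibody still sees the remaining fragment and intracellular pools, while pervanadate bypasses ligand binding, so neither control shows that surface KIT is intact.

1. To confirm it, split one culture between EDTA and trypsin, then stain live, unpermeabilized cells on ice with an extracellular KIT antibody, such as 104D2 for human or 2B8 for mouse. Stimulate parallel aliquots, expecting surface staining and phospho-Akt to fall together.
2. The simplest fix is returning to EDTA. Try 2 mM in calcium- and magnesium-free PBS for five to ten minutes at 37°C, with gentle pipetting and BSA in the wash to help viability. Accutase or TrypLE may work, but check surface KIT first.
3. If you need trypsin, keep it brief, quench with soybean trypsin inhibitor and allow recovery in low-serum medium. Compare two and four hours with overnight replating, bearing in mind that replated cells must be stimulated before any further trypsin.

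If surface KIT is preserved, harvest stress is the next suspect, so rest the cells for 30 to 60 minutes at 37°C before adding SCF. As a fallback, stimulate them while attached and read phospho-Akt by western or imaging, which avoids detachment entirely.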